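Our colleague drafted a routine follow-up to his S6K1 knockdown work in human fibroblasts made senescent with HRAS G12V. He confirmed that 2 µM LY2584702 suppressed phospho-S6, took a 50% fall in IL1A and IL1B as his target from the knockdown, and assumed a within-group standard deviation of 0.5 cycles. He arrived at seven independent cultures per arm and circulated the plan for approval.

Resize the experiment around a slight reduction, such as 20%. The blot cannot justify borrowing the knockdown effect, because marker and cytokines diverge here. Depleting either S6K reduces cytokines with little loss of phospho-S6, while this inhibitor suppresses phospho-S6 and leaves both transcripts mostly intact.

The target shift δ shrinks from one cycle to 0.32, so 19(σ/δ)² + 2, with σ = 0.5, rises to about 48 cultures per arm. Failing that, aim to exclude a large effect with a confidence interval. Pilot first, since 20% is a judgment from narrow evidence.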